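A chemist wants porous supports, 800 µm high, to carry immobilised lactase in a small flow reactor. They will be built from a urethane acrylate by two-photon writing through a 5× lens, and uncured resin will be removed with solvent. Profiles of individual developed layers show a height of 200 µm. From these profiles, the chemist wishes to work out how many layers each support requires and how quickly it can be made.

The usual first move is to write H = (N − 1)s + h, for N layers of height h at spacing s, and accept any s below h. Five layers at 150 µm then give 800 µm. This assumes that everything which overlaps stays joined in solvent.

Consider how h arises. Two-photon absorption scales with intensity squared, and a weakly focused beam fades gradually along its axis. Represent the dose at axial distance z as D(z), peaking at the focus. If an isolated layer survives wherever D exceeds a threshold, reached at z = ±a, then h = 2a.

Suppose a durable joint requires a higher threshold, reached at z = ±b. Then b < a, and a stack needs s ≤ 2b. For 2b < s < h, layers overlap yet develop short, distorted or not at all. Measuring h does not reveal b.

This model is plausible but unverified, and it should not be used to predict a rescue by extra dose. In practice, more power can add height without integrity, and slower scanning need not shift the limit. The limit may lie near h/5, here 40 µm, but that ratio derives from one resin and objective. It must therefore be measured:

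1. Identify powers and speeds at which single layers survive development.
2. Print 800 µm blocks at several such settings, using production hatching and substrate preparation.
3. Include spacings below h/10, for example 10, 20, 30, 40, 60, 80, 100 and 150 µm.
4. Develop normally, inspect from the side, note survival and shape, and plot R = measured height/design height against s.
5. Lower s when blocks fail. Suspect overcuring when intact blocks have R above one.
6. Select the greatest s that reproducibly gives intact blocks with R near one. This sets the layer count. Gain throughput by raising speed within the surviving range.
7. Confirm by imaging an actual support before and after development.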